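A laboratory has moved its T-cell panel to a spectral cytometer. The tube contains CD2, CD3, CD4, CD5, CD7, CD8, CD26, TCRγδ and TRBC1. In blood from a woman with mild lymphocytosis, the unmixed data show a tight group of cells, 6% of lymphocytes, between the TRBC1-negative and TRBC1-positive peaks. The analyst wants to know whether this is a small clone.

Each αβ T cell uses TRBC1 or TRBC2, and its descendants inherit that choice. Clonality therefore predicts one shared isoform. However, weak TRBC1 signal can come from either isoform, and commonly arises artefactually in benign blood. Cells selected for that signal necessarily look uniform, whatever the detector, so this group is indeterminate.

It follows that you must select cells independently and measure both isoforms. Stain TRBC1 and TRBC2 together, exclude γδ cells, and gate at least 200 events using other markers. Restriction means over 85% of one isoform, giving a TRBC2/TRBC1 ratio below 0.18 or above 5.7.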